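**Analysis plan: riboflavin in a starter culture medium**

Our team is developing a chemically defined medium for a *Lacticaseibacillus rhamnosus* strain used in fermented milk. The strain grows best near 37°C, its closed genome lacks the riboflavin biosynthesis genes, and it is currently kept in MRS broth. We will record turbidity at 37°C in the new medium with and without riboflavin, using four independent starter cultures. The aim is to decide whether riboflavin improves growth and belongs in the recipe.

**Choice of conditions.** Extra temperatures are warranted when an organism can supply a vitamin for itself, since an added dose may help away from the optimum yet show no effect at it. Biotin in *Staphylococcus aureus* at 30°C versus 37°C is an example, though evidence from different groups is mixed and the effect should be checked directly in any strain capable of synthesis. This starter has no riboflavin pathway. Its requirement will be visible at 37°C, so the standard single-temperature comparison is appropriate.

**Sample preparation.** We will first make one batch of medium from riboflavin-free ingredients, split it, and add the recipe's intended amount of riboflavin to one portion. Both portions will be shielded from light, which degrades the vitamin. Next, we will wash each starter and dilute it heavily into both media so that little MRS broth is transferred. Each medium will have its own cell-free blank.

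**Data collection.** OD600 will be logged at 15-minute intervals. The minimum duration will be the expected lag plus the expected doubling time multiplied by log2(target OD/starting OD). We will continue until the supplemented cultures level off.

**Calculations.** After subtracting the matching blank, we will identify the linear region of each plot of ln(OD) against time and fit its slope. Doubling time equals ln2/slope. Cultures that never enter sustained growth will be listed as such. We will also compare final densities within each starter's pair, and summarise the four pairs with the temperature and medium stated.

**Decision.** Riboflavin stays in the recipe if supplemented cultures consistently grow while their partners stall. A small early rise without the vitamin would be compatible with reserves carried in the cells. Continued growth without it will prompt a check of ingredient purity, washing and culture purity before we repeat the comparison at 37°C.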